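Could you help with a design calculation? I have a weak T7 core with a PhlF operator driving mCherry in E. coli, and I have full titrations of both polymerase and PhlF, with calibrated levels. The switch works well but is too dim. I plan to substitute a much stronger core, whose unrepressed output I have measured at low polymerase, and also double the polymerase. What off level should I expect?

Expect a higher one, which extra PhlF cannot remove. Residual leak scales with drive, x = T/K_A, polymerase level over the core's activation constant. Fit output against repressor level R:

G = β + αx^m / [1 + x^m + (R/K_R)^n] + δx

Leave m free. Your existing plateau gives δ = (floor − β)/x, where β is background. With the operator unchanged, keep the repression parameters and get the new K_A from your unrepressed measurement. Tenfold lower K_A with doubled polymerase means roughly twentyfold more leak above background. Verify one fully repressed culture, since polymerase transfer is less tested.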